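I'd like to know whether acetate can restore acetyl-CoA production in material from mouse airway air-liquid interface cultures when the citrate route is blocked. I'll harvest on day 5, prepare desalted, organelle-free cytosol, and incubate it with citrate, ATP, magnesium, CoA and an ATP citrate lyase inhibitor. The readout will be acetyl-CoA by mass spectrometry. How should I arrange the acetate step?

Metabolites carried over from the cells might seem a problem, but desalting removes them. More interesting is that you are bypassing a block with a supplement, which can give a false negative if the supplement suppresses the outcome. In living airway cultures, 5 mM acetate or citrate can stop differentiation, possibly by restraining fatty acid oxidation. Findings vary between labs, so differentiation experiments need that checked.

Your tubes, however, contain no cells to differentiate and no mitochondria to oxidise fat. You are measuring the product of an enzyme reaction directly, so an ordinary add-back will do.

Add neutralised acetate to the inhibited extract at the start of incubation, and compare it with inhibited and uninhibited reactions containing equal protein. Sample while product accumulates linearly, quench, and report how much of the lost rate acetate restores.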